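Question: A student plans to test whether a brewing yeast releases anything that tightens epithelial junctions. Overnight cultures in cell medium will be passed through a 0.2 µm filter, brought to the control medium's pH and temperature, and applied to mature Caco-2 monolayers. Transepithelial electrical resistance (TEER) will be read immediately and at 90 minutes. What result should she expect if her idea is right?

Model answer: Acidification by the culture is the obvious concern, but the pH is matched.

A subtler issue is that a whole preparation is being compared with plain medium, so sheer added material might masquerade as biological activity. Live yeast do raise Caco-2 TEER nonspecifically for about six hours, possibly by collecting on the monolayer, and can hide opening junctions. Experiments containing them need tracer flux.

That problem requires yeast cells in the well, however. Yeast are several micrometres across and stay behind on a 0.2 µm filter, so none will reach these monolayers. The released products that pass through are what she wants to test.

TEER is therefore suitable, and she should proceed as planned. For each insert she should calculate the change from the immediate reading to the 90-minute one. If secreted products tighten junctions in that time, resistance should rise relative to the medium controls.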